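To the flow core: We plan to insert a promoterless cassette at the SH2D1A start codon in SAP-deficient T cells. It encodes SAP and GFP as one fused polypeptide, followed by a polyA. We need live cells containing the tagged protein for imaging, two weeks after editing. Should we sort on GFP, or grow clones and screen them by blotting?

Leftover donor is unlikely to give a misleading glow, since it carries no promoter and has two weeks to dilute.

You would be selecting on a marker, which misleads when the desired result needs an additional step. Stem-cell-derived pancreatic progenitors can thus look right yet produce few insulin-making cells. At SH2D1A, GFP with its own downstream promoter can shine while the SAP cDNA yields essentially nothing, possibly through promoter interference.

That requires the two proteins to be made independently. Yours are a single molecule, so the fluorescence comes from the very thing you want to image. Cloning would cost weeks for no gain. Bring unedited cells to set the gate, and we will sort the live GFP-positive population as usual.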